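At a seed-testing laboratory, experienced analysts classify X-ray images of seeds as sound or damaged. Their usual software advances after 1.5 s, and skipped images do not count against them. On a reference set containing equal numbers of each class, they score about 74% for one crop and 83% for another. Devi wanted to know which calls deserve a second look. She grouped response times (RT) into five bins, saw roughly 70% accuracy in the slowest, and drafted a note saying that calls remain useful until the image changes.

Estimate accuracy at 1.5 s itself before circulating the note, and provisionally treat last-moment calls as guesses for both crops. Analysts accustomed to the timer may require steadily less evidence as it runs down, even though skips are free. That would leave almost nothing skipped while accuracy declines towards 50%, with the easier crop losing more. Devi's slowest bin is dominated by calls made well before the image changes, so it could conceal this. Truncating a fixed-bound model would offer similar false reassurance.

The revision should start with skip counts for every analyst and crop. Devi should then model each call's correctness using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where b1 ≥ 0 accommodates premature clicks and a is the grid value giving the lowest squared error. She should calculate every fitted curve's value at 1.5 s and put a confidence interval on the group average.

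The case for urgency needs three findings jointly: accuracy falls steeply, it ends close to chance, and skips are scarce. Differences in evidence quality between seeds, or drift variability, can explain a fall, but would cause too many skips if they were large enough to explain that endpoint.

She should next fit a fixed-bound model and a rival that feeds a shared, increasing urgency signal into both accumulators. Each needs drift variability, and the data should determine the signal's offset and shape. Alongside BIC, she should show predicted skips and late accuracy, since the handful of late calls carries little weight in the likelihood.

Findings on this effect are inconsistent, and its support comes from motion tasks, so it needs confirming for seeds. The endpoint also extrapolates a gradual trend. She should inspect the RT tail for abrupt changes and see whether the same regression wrongly returns chance for synthetic fixed-bound data. The conclusion should not be extended to newcomers, subsecond timers, timers far beyond natural RTs or stations with frequent skips.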